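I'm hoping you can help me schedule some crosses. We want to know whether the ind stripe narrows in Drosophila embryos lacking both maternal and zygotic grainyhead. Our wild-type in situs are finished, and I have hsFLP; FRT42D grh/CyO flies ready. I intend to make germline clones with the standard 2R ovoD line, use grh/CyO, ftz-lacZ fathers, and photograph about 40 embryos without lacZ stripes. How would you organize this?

Calling every stripeless embryo a zygotic null could overcount nulls up to twofold, because ftz-lacZ may go undetected without maternal grh. Before that, though, your plan would stall for lack of mothers. The common 2R ovoD chromosome is lethal over grh alleles, probably because the transgene sits in grh, although that is an inference. Extra bottles won't help, so replace it with a GFP chromosome.

1. Cross your hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males.
2. Give the larvae one to two hours at 37°C on two successive days as a starting regimen. Leave one vial unheated.
3. Collect non-Curly virgins. Mate some to wild-type males to test maternal loss alone, and the rest to grh heterozygotes. Neither set of fathers should carry GFP.
4. Before fixing, pick out GFP-negative embryos under fluorescence, calibrating on stocks with and without GFP. Heterozygous germlines make all their eggs glow, so dark ones come from mutant clones. Mothers from the unheated vial should give essentially none.
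5. Measure the dark fraction and the fraction recovered at the right stage in a small collection, and divide your target by their product to get the number to screen. Only half the embryos from heterozygous fathers are zygotic nulls, so 40 nulls means a target of 80.
6. Hybridize ind, lacZ and any other probes together to save material.
7. Count lacZ-positive embryos among those old enough to show stripes. Half should stain. If far fewer do, validate a different marker in this background or report zygotic genotype as unknown. Grh may support ftz expression, but that explanation is unproven.
8. Repeat with deficiency-bearing fathers and with clones of an independent allele. Changing fathers alone cannot exclude a linked maternal-effect mutation.

Finally, compare closely matched stages and show the full range of ind patterns, since variation may reflect zygotic genotype.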